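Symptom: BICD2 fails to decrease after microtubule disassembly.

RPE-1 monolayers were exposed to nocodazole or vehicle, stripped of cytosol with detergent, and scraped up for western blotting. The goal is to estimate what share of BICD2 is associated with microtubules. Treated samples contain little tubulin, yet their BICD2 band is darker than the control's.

The usual calculation, vehicle minus nocodazole, fails because the drug also changes the background. Nuclei survive extraction, and BICD2, dynein, dynactin and LIS1 apparently collect on their envelopes as microtubules disappear. Your band reflects that gain minus any microtubule loss, so it cannot give a bound share or exclude binding.

Report net retention, and confirm binder release with MAP4. Then image BICD2 under both treatments, before and after extraction, checking the nuclear rim first. Its relocation is partly inferred and needs confirming in your cells.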